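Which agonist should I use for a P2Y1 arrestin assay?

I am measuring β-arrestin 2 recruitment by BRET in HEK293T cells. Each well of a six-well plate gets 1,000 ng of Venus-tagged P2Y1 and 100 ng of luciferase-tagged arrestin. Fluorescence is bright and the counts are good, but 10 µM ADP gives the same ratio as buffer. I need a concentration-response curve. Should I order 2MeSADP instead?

Best answer: Try much less receptor plasmid first. Excess acceptor is standard BRET advice, but P2Y1 is constitutively active. At high expression, enough receptors are spontaneously active to recruit your arrestin before you add anything. Even a more potent agonist then has little left to recruit.

1. Keep arrestin at 100 ng, provided luminescence is reliable. Transfect 1, 3, 10, 30, 100, 300 and 1,000 ng of receptor, equalizing total DNA with empty vector, and include an arrestin-only well. These amounts are only a starting screen. The range matters most, since a few twofold dilutions could all stay on the plateau.

2. Split each transfection among vehicle, 10 µM ADP and 1–10 µM of the inverse agonist MRS2500. Read after 15 minutes.

3. Divide acceptor emission by donor emission. Net basal BRET is the vehicle ratio minus the arrestin-only ratio. ΔBRET is the ligand ratio minus the vehicle ratio.

4. Look at all three treatments together. A high baseline that ignores ADP but drops with MRS2500 means too much receptor. As you dilute, the ADP response should emerge while the MRS2500 response fades. Run your curves at the dose with the largest reproducible positive ΔBRET, probably near the low end. Save high expression for inverse agonist curves.

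5. Confirm that donor luminescence is steady across the series and that basal BRET falls as receptor decreases. Plotted against the acceptor-to-donor expression ratio, specific basal association should saturate, whereas a free Venus control should give a weak, straight line.

6. Repeat the baseline with 0.2 U/mL apyrase to test for released nucleotides. Expect basal P2Y1 recruitment to persist, so apyrase cannot replace dilution. It also cannot fully rule out local release.

If the response is flat and the baseline is not elevated, look for another cause. Titrate again whenever you change constructs or cells.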